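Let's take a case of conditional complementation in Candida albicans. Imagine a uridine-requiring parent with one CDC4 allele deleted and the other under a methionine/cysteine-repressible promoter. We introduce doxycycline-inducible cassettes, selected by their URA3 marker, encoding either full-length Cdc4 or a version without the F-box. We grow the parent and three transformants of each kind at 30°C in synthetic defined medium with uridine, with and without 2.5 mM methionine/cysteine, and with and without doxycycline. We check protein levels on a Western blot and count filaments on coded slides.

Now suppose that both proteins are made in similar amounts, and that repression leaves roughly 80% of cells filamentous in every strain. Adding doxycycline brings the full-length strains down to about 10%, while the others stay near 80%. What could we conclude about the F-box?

Let's follow Cdc4 from the gene to the cell count. Methionine/cysteine shuts down the remaining native copy, and the existing protein is degraded or diluted. Every strain reaches about 80% filaments, so we have a common starting point. Doxycycline then switches on the cassette, and the blot shows similar amounts of both proteins. The deletion protein is therefore not being lost through poor expression or degradation.

Could URA3 explain the difference? Its expression can affect filamentation in Candida, and the parent lacks it. But we supply uridine, both kinds of transformant carry the marker, and the fall from 80% to 10% occurs within the same strains when we add doxycycline. The marker would have to cause a 70-point change only in induced full-length strains, while having no visible effect under repression alone. That isn't credible. Doxycycline itself is similarly cleared, because the parent and deletion strains receive it and stay filamentous.

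Next, the protein must fold, reach its partners and bring substrates to the ubiquitin ligase. A blot can't tell us whether the deletion also disturbs folding or location. That remains possible, but the F-box is a distinct module that binds Skp1, separate from the substrate-binding WD40 repeats, so a clean deletion most likely just breaks that connection. This limits our claim about mechanism without changing the genetic result.

Finally, we count the cells. Filaments can clump and get left behind during pipetting, but that would lower their apparent share, and we still recover 80% from the unrescued cultures handled the same way.

We can conclude that the F-box is required for Cdc4 to suppress filamentation and maintain yeast growth under these conditions. The likeliest explanation is that Cdc4 must join the SCF ubiquitin ligase to remove filament-promoting proteins, although we haven't directly measured that binding or degradation.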